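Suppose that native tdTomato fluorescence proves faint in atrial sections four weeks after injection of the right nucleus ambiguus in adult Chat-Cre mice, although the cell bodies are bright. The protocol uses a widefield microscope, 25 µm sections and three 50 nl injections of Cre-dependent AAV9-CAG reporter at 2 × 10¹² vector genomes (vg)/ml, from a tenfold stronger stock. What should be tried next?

A weak signal can be strengthened either in the living animal or after collection. Where the target lies among indispensable circuits, the first route may carry a cost that stays hidden until well after recovery.

Here that route means undiluted virus. AAV in the ventrolateral medulla can cause sudden toxicity, still unexplained, at two to three weeks. Pursuing brighter axons could thus lose the mice before week four.

Work on detection first. Immunostain for tdTomato, counterstain for PGP9.5 to locate cardiac ganglia, and quench autofluorescence with 0.1% Sudan Black. Keep the tenfold dilution, within 1–2 × 10¹² vg/ml, and the three 50 nl injections. The evidence is limited, but that dose is reported to avoid the toxicity while giving detectable axons in stained sections.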